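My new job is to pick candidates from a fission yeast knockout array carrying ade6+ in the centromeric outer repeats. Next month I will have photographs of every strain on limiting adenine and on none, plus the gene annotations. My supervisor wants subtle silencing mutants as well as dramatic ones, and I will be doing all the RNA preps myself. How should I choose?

My instinct is to chase pink colonies, but intermediate growth without adenine is richer in known silencing genes than intermediate colour. Strong mutants turn up about equally either way. Colour would nearly double my preps for no extra known genes.

I'll grade both readouts in four classes and work out the fraction of known genes in each, checking where the mild ones land and where known genes stop appearing. Unless those fractions argue otherwise, I'll take the two strongest growth classes, whatever their colour, and confirm them by RT-qPCR of native centromeric transcripts.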